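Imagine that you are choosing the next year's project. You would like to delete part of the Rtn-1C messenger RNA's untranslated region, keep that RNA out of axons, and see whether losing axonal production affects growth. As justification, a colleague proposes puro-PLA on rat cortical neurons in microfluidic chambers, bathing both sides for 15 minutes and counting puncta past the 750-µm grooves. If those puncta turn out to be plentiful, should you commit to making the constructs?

Notice what the whole year rests on: axons must be making this protein. The proposed images cannot establish that. In this very system, you get axonal Rtn-1C puncta when only the cell bodies receive the 15-minute pulse. Perhaps labelled peptides move outward, or perhaps puromycin does. That is unresolved, and so is the share this contributes when both sides are bathed, so you cannot apply a correction factor.

Test the premise first. Give 1.8 µM puromycin exclusively to axons for 15 minutes, fix immediately, and look at the cell bodies as well as the axons. Set your baseline with axons pretreated for 90 minutes with 40 nM emetine, and confirm specificity with 24 hours of axon-only siRNA. In a sister chamber, reverse the pulse and image both sides. You now have crossover measured in each direction, and direct labelling should give the stronger axonal signal.

Commit to the constructs when the axon-only pulse rises above baseline and leaves cell bodies virtually unlabelled. Then use that same assay to judge whether your deletion works.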